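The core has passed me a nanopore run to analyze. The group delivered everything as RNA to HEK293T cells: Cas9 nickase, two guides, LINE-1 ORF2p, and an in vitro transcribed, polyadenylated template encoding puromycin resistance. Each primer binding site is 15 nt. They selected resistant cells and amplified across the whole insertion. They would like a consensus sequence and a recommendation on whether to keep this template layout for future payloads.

A consensus could hide a large, varied population of bad junctions, and puromycin will spare any that still express. RNA delivery leaves the underlying risk in place: ORF2p likes poly(A) and extends mismatched ends, so first-strand priming can apparently occur on the tail. With sites this short, I should be ready for only about half of the molecules to be clean at that end.

I will therefore score individual reads, dividing indel-free reads by all quality-passing reads at each junction. Cleanup and length filters must keep molecules that gained tens of bases or lost 40–80 bp. Nanopore miscalls homopolymers, so I want short-read confirmation of small indels and A/T runs.

Next I will map common insertions against the full transcript. The stretch between the first-strand site and the tail is the telltale sequence. Deletions get their own column, and persistent ones would prompt new guides.

If tail-derived inserts dominate, I will recommend sites near 30 nt, since 50 nt may sacrifice efficiency. That optimum is only lightly supported, so the group should remeasure insertion rate, both junctions and payload integrity in independent transfections.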